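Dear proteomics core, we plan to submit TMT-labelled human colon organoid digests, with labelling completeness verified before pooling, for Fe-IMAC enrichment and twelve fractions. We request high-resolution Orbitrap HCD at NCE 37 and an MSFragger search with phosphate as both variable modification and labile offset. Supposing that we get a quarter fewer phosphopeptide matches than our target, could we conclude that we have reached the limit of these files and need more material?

Incomplete labelling is the first thing people suspect with a low TMT count, but your check before pooling covers it.

Calling a count the limit assumes that the analysis extracts all it can, and yours includes candidates for a state that seldom survives the experiment. Options of that sort bring in little evidence, while probably raising the bar that every match has to clear. We regard that as a likely explanation, not a demonstrated one.

The state in question is phosphate still attached after an NCE 37 collision. Searching for it alongside the offsets will leave your count somewhat low, so you would be blaming the sample for a gap that partly comes from the settings.

How large a part is something known only from practice, and the evidence is limited. Searching phosphate solely as labile offsets beats hybrid at high energy, by about 15% for label-free samples but only a few percent for TMT. It is worth doing, but is very unlikely to close a gap of a quarter.

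We suggest removing variable phosphate entirely, including for multiply phosphorylated peptides. We would use offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, delta mass localization and a −18.01056 fragment remainder, followed by Percolator at 1% FDR. Judge your target against that count, and if it remains well short, review enrichment and loading with us before growing more organoids.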